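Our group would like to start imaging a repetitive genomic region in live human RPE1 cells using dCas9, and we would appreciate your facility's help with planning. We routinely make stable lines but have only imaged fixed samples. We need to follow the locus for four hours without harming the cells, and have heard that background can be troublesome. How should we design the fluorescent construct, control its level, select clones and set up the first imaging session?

I would use dCas9 with two nuclear localization signals and a bright tag such as mNeonGreen, expressed at very low levels, because unbound protein causes most of the background. Use a doxycycline inducible lentivirus at an MOI below 0.3, and test 0 to 100 ng/ml, as leak alone often suffices. Prefer this to a degron, which may dim the spots by also removing dCas9 during its long stay on the DNA. Express the guide separately from U6 with the optimized F+E scaffold. Check resistances first, since hTERT RPE1 cells often tolerate hygromycin and puromycin.

Sort dim single cells and screen about 20 clones by imaging. Keep those with two clear spots (or doublets after replication), little nucleolar signal and normal growth. Include telomere and nontargeting guides as controls, and confirm the locus by FISH.

For the first session, use a spinning disk with a 60x or 100x objective, glass bottom dishes and phenol red free medium at 37°C with 5% CO2. Equilibrate for 30 minutes and use hardware autofocus. Start with low power, 100 to 200 ms exposures and 0.5 µm steps every five minutes. Afterwards, check that imaged cells divide as often as unilluminated neighbours.

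If bleaching limits you, switch to HaloTag with JF646. If the region has only a few dozen repeats or fewer, SunTag or MS2 tagged guides can amplify the signal. Please send us the coordinates before cloning, and freeze good clones early.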